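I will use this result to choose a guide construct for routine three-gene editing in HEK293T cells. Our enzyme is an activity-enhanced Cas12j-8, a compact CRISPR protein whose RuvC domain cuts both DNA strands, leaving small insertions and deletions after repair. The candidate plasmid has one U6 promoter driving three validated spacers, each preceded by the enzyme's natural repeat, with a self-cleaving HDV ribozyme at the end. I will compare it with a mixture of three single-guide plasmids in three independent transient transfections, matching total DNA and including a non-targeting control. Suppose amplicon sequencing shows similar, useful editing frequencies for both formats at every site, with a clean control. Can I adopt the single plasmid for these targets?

The array has to be cut into usable guides, which asks more of the system than the single-guide plasmids do. The HDV ribozyme only defines the end of the whole transcript, so the internal guides depend on processing at the repeats. Poor processing, or transcription fading along the array, would show up as weak editing at one or more targets. We are measuring all three, and useful editing at each means enough functional guide is being made from every position, whatever the mechanism.

Matching total DNA does not match guide dose. Each plasmid in the mixture makes up a third of the guide DNA, whereas every array plasmid carries all three spacers, so the array supplies roughly three times as many copies of each. That could conceal lower efficiency per copy, as could saturation of editing in both formats. It would matter for a claim about intrinsic efficiency, but we are choosing a construct to use at this DNA amount, and the comparison reflects that use.

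Amplicon sequencing also reports each site separately, so similar frequencies do not prove that equally many cells carry all three edits. Could the array be worse in that respect? Every cell that takes it up receives all three spacers together, while the mixture can deliver them unevenly. Linking the guides should therefore preserve or improve the overlap, and gives us no reason to favor the mixture.

We could also be misled if the apparent edits were PCR or sequencing errors, but those would appear in the non-targeting control, which is clean. Large deletions and translocations escape short amplicons, yet both formats use the same enzyme to cut the same sites at similar frequencies, so there is little reason to expect more of them with the array.

Given that outcome across three independent transfections, we can adopt the single plasmid with good confidence. It does the job we need for these three targets in HEK293T cells.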